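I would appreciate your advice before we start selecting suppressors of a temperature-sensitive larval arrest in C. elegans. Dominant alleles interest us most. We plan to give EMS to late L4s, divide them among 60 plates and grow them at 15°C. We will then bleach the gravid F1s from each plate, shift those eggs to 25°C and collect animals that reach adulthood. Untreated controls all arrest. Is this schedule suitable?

Yes, go ahead with late L4s. Parental age becomes a concern when dominant mutants are chosen by their F1 phenotype. EMS damage can turn into mutation during F1 development and miss the germline, which is why those screens benefit from treating L2s.

Your selection acts on eggs from the F1s, so your survivors are F2 animals. Their suppressors, dominant or recessive, have already been inherited through an F1 germline. Keep the 60 pools separate, retest survivors' offspring at 25°C, and save one confirmed line from each positive pool.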